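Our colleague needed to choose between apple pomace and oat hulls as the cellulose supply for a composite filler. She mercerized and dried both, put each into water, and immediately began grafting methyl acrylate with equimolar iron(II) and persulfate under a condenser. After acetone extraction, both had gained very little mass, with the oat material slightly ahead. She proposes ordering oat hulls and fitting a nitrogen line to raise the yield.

Both fibers entered the reaction without time to reswell. Drying probably closes their pores, which can hold grafting to a few percent when over 80% is attainable, so this ranking cannot yet justify an order. She should stir 0.5 g of each in 100 mL of water for 24 hours at room temperature, then graft in that water alongside unsoaked controls, all in replicate. Soaking needs are not well established, so she should extend the soak until yields plateau before choosing. The equimolar iron can stay, and nitrogen is unlikely to help.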